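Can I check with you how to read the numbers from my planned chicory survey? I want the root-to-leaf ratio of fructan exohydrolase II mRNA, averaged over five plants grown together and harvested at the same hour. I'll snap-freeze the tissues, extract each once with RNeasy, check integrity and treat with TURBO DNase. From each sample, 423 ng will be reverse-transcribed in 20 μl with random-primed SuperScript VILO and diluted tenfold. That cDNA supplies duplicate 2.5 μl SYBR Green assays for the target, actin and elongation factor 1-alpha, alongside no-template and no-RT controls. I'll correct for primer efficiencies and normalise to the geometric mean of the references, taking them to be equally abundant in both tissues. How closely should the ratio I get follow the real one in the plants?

The result is a ratio of ratios: target over references in root, divided by target over references in leaf. An error cancels if it affects target and references equally within a sample, or affects a given transcript equally in both tissues.

Reverse transcription yield can vary between tubes, and root and leaf extracts may carry different inhibitors. However, all three transcripts are measured from the same cDNA, so a reaction yielding 30% less lowers them together and leaves the normalised value unchanged. Transcript-specific copying efficiency also cancels, since the same sequences are copied in both tissues. Only an effect specific to both transcript and sample survives. With intact RNA, equal moderate inputs and random priming, that is likely to be a few tenths of a cycle at most, well short of the full cycle needed for a twofold error.

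The other relevant difference is the composition of the RNA. Leaves contain much more chloroplast ribosomal RNA, so 423 ng from each tissue need not hold the same amount of mRNA. This dilutes target and references alike and also cancels. A real tissue difference in the references would not cancel: a twofold difference in one would shift the answer about 1.4-fold, and a twofold difference in both would shift it twofold. Actin and elongation factor 1-alpha are reasonable choices from different functional classes, and nothing given contradicts the stated assumption. A steady ratio between them across tissues would support it, though not prove it.

The measured ratio should therefore follow the real one well, with technical error of roughly 20 to 30%, given equally abundant references and clean controls. A severalfold difference can be read as real, while one of 1.2-fold would be unresolved. Report the geometric mean of the five within-plant ratios as expression relative to these references at that harvest hour.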